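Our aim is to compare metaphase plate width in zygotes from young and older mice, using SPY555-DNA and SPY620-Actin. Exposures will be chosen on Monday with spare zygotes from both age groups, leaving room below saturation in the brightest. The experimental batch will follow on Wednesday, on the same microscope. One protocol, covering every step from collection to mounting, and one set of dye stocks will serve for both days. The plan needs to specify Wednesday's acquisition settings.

We will reuse Monday's exposures. Carrying settings over becomes risky when they are chosen on intact mouse zygotes and applied to ones whose zona pellucida has been removed with acid Tyrode's solution. Stripped zygotes reportedly take on much stronger labeling with this mix and could saturate the detector. Here, a single protocol governs both days, so the setup zygotes already represent the experimental ones. We will load the saved settings, make the routine check of the first stack, and measure plate width in both age groups at those exposures.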